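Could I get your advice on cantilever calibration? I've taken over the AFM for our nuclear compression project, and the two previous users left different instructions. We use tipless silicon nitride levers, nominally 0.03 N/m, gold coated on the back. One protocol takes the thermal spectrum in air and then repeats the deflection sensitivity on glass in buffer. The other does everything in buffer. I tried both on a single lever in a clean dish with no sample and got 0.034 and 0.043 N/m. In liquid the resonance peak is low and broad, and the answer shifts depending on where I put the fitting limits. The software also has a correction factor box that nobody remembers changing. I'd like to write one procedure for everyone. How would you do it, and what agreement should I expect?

I'd standardise on the spring constant measured in air, then redo the sensitivity in buffer. The air peak is sharper and easier to fit, so I'd trust your 0.034 N/m more.

Let the laser settle, then average five force curves on clean, dry glass, fitting the linear approach region. Retract at least 100 µm, enter the room temperature and fit the fundamental peak in three thermal spectra. Add buffer and wait 20 to 30 minutes, since gold-coated levers drift. Remeasure sensitivity on glass with the spring constant fixed, and repeat whenever the laser moves.

Check that correction box against the manual. For rectangular levers, it usually wants either about 1.09, applied to sensitivity, or 0.817, applied to the spring constant and including the mode correction. Triangular levers differ slightly. Omitting or doubling the correction shifts the result by roughly 20%, so confirm that both protocols use the same setting.

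Expect about 5% repeatability in air, 10 to 15% absolute uncertainty, and air and liquid agreeing within 10 to 20%. Your 26% gap is a little high, but unsurprising with an unstable fit.

If adhesion spoils the air curves, use the Sader method, which needs the lever dimensions, frequency and quality factor. Keep one reference lever for checking each new user's technique.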